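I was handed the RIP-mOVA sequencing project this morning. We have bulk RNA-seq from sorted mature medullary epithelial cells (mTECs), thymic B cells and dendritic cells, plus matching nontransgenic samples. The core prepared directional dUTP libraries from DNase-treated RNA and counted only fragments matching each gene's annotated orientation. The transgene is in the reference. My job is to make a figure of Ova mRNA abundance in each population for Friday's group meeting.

A rushed figure could mislabel antisense RNA as message if the measurement pooled both strands. Ordinary qPCR does pool them, which may explain why RIP-mOVA looks positive in dendritic cells and other presenting subsets while RIP-OVAhi is positive only in mature mTECs. I can't infer the pattern from the promoter or tolerance experiments.

But these libraries preserve orientation, and the counts already represent sense RNA. I need no extra reverse transcriptions. I'll normalize for library size as usual and plot Ova by population, alongside epithelial markers and the nontransgenic controls.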